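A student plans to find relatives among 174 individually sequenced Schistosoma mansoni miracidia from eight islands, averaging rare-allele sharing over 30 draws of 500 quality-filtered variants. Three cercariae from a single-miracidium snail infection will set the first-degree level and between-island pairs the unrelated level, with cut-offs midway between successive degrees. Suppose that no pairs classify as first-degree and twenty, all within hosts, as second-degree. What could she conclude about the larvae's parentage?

A miracidium multiplies asexually inside its snail, so the three cercariae are clones. Their allele sharing represents genetic identity, with a relatedness of 1, whereas first-degree relatives have a relatedness of about 0.5.

Using them as the first-degree reference shifts every category by one step. On a scale from unrelated at 0 to clonal at 1, her first-degree level sits at 1, her second-degree level at 0.5 and the cut-off between them at 0.75. Full siblings will therefore be labelled second-degree, and half siblings, at about 0.25, third-degree. Each miracidium comes from a separate fertilised egg, so an empty top category is expected. Repeating the variant draws cannot correct this.

She should relabel the cercarial level as identity, set first-degree halfway between it and the unrelated level, and reclassify. The twenty pairs are most likely full siblings, each pair being the offspring of one worm pair (or genetically identical parents) in that host. She cannot conclude that full siblings are absent or that these larvae share only one parent.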